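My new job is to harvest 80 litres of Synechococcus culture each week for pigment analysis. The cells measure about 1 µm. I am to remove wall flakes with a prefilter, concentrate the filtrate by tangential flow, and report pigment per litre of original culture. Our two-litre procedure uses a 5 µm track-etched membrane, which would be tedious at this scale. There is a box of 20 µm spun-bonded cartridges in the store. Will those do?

Cultured Synechococcus comes out of a 20 µm cartridge setup a third to a half short, even though the rating is twenty times the cell width. The cells may lodge within the fibrous layer, or perhaps they pass through and are damaged or lost during collection. For me, that shortfall would look like a culture poor in pigment.

Buying the pleated version at 20 µm would leave me with the same problem. Our 5 µm membrane gives back nearly everything, and 35 µm pleated polypropylene can give about 90%, so that is my starting point.

I still need a figure for the particular cartridge I buy. I'll count the feed by flow cytometry, process a full batch at harvest flow, and count the final concentrate. Recovery is concentrate count per millilitre times concentrate volume, divided by feed count per millilitre times feed volume. I'll do three runs, with the membrane alongside as reference. A clear deficit will mean trying a coarser grade and counting again.

The box stays in the store, and I'm ordering the 35 µm cartridges today.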